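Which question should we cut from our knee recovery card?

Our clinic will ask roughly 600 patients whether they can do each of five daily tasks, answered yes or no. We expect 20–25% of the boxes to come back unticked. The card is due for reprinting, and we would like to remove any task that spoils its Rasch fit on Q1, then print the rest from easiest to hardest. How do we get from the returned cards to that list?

Best answer: Unticked boxes arise when patients overlook a line, find one task irrelevant, or avoid questions because their knee is poor. It is tempting to insert each patient's likeliest answer from the model. At your rate, that makes Q1 reject a sound card most of the time, even if every skip is accidental. You may have nothing to cut.

Leave the gaps and fit all the ticked answers by marginal maximum likelihood. Expect false rejection about one time in ten at 20% missing.

If a task looks bad, retest on fully completed cards, remembering that this smaller group can miss real misfit. Alternatively, for patients with at least three answers, draw each missing "yes" with probability 1/(1 + exp(δ − θ)), using task difficulty δ and patient ability θ. Keep the other patients' observed answers and retest.

If skipping depends on knee function, no option here gets every index right at this rate, so note that limitation. Cut a task only if its misfit persists, and order the rest by their difficulties from the unimputed fit.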